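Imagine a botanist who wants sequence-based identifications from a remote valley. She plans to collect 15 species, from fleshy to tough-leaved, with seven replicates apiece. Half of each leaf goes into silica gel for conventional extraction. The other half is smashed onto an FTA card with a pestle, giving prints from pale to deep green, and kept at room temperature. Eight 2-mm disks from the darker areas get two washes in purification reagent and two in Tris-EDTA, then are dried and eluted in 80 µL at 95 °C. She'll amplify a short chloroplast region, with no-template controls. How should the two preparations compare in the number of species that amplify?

A chloroplast genome in the pressed half of a leaf is released within seconds of crushing. It briefly meets nucleases and vacuolar phenolics, but the card's reagents denature proteins, and drying halts most remaining chemistry. Provided the card dries promptly and stays dry, the DNA waits out the journey trapped among the fibres. Its counterpart in silica spends hours, or days in a fleshy leaf, inside dying cells where some degradation can occur. Both should retain plenty of stretches long enough for a short amplicon.

The first risk is that the molecule never reaches the card, particularly from a tough or watery leaf that prints faintly. Eight disks cover about 25 mm². As a rough estimate, that area of leaf holds tens of thousands of cells with hundreds of plastid genomes each, or around ten million targets. Even with only 1% transferred and 10% of that eluted, a 2 µL aliquot would contain a few hundred copies, enough for PCR. Transfer would have to be almost absent to cause failure, and punching the darker areas makes that unlikely across all seven replicates.

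The second risk is that inhibitors accompany the DNA. During the four washes, it remains largely entangled while detergent, pigment and soluble metabolites leave. At 95 °C, some is released as single strands, which are perfectly good templates, into a volume that dilutes residual contaminants. Very mucilaginous or tannin-rich species could still be troublesome, but they also challenge conventional extraction.

The two preparations should therefore amplify a similar number of species, probably most or all of the 15. The cards will probably yield less DNA, and occasional replicates may fail with either method, but pale prints should not produce a systematic loss of species for this short, multicopy target.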